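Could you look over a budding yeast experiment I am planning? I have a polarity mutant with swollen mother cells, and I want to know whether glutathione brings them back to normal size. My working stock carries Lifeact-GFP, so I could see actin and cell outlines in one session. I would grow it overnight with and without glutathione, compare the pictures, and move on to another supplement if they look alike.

The usual approach is to inspect the reporter strain, but that can make you discard a supplement that works. In fission yeast hob3∆ cells lacking the glutathione-degrading enzyme Dug1, glutathione restores roughly normal width in untagged cells, while Lifeact-GFP cells show no visible change. The reporter may leave little to correct, or a change may escape notice without measurement. With Dug1 intact, even untagged cells do not narrow. Your organism may behave differently, so treat this as a reason to check.

1. Most importantly, prepare untagged strains: wild type, your mutant, and your mutant with DUG1 deleted. Give each an untreated control, since the deletion alone corrects much of the fission yeast defect.

2. Choose a dose by following growth across twofold glutathione dilutions. The fission yeast conditions, a top dose of 10.7 mM and 66 hours at 27°C, are a starting point.

3. Grow three biological replicates in defined liquid medium with and without glutathione. Start from 1 mM for 16 hours at 30°C, and adjust to your growth curves.

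4. Stain with calcofluor and measure mother cell width at its widest point. Score septum shape and staining intensity separately. For each strain, rescue is untreated width minus treated width.

5. Test the breakdown products in liquid and on agar, with a known auxotroph as a positive control. Failure on plates alone does not exclude a nutritional effect.

6. If you want to draw conclusions from tagged cells, grow and measure them alongside untagged cells in the deletion background, with and without glutathione. Estimate masking as untagged rescue minus tagged rescue, with a confidence interval. Should the reporter shift the baseline or response, try phalloidin on untagged cells to see actin.

Keep glutathione on your list until you have measured untagged widths both with and without the enzyme.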